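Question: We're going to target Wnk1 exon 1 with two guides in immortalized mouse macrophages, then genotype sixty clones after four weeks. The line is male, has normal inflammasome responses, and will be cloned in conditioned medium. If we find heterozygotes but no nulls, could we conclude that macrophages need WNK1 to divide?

Best answer: You would be inferring a cause from whoever remains after weeks of culture. Any survival cost depletes its carriers over that time, whatever its source. Integrated HIV reporter copies dwindle in dividing T cells, probably because cells expressing them lose out, so late counts describe only the survivors.

Your nulls face a cost unrelated to division. Greater chloride and potassium loss promotes NLRP3 activation, and they probably undergo pyroptosis. You could mistake that for an inability to proliferate.

Wnk1 knockout appears to be selected against in immortalized macrophages with a working inflammasome, yet nulls grow into clones, about one in every five, without NLRP3, ASC or caspase-1. Screen 30–40 clones in such a line, confirm loss by sequence and blot, and compare their growth with that of sibling controls.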